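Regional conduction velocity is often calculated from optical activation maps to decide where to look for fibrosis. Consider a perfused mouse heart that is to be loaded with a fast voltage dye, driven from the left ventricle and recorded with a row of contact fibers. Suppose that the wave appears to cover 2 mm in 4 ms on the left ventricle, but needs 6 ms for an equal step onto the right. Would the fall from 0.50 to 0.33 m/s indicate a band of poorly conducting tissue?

The usual calculation divides distance by the difference in half-amplitude times, and so mistakes any change in timing error for a change in speed. Right ventricular upstrokes often have a rapid phase and then a slow one, which adds amplitude and delays the midpoint. With di-8-ANEPPS in this arrangement, such sites average about 2 ms late. A step from a uniform site to a two-phase site could therefore produce this entire apparent slowing. With another dye, the size needs checking.

Before calculating velocity, examine rapidly sampled upstrokes and mark those with two phases. Retime every site by its Savitzky–Golay derivative peak and calculate the velocities again. If the two sets of times separate only at marked sites, the slowing that disappears came from the timing criterion.

Even derivative timing leaves about 1 ms of error at two-phase sites with di-8-ANEPPS, enough to turn 0.50 into 0.40 m/s here. Record unipolar electrograms at the same points and use their steepest downstrokes. Report both optical estimates, and pursue a structural cause only if the electrical times also show slowing.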